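A microbiologist would naturally assume that the indole dose protecting normal Pseudomonas from an antibiotic is the right one for testing mutants. But mutations can move the protective dose up or down, so a mutant looks defenceless and its gene is wrongly called essential.

Likewise, a cell biologist might grow stem-cell-derived lung cells with the fibroblasts that primary lung cells need. Those fibroblasts erode the derived cells' identity, making them seem a poorer match than they are. In both fields, the newcomer is judged on terms that suit the original.

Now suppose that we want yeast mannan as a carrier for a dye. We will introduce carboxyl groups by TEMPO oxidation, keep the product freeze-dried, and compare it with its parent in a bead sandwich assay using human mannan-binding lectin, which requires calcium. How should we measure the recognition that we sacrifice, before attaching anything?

Notice that we have altered one contestant, and might be tempted to keep the other's test conditions. Alteration can move the conditions under which something works best, and that displacement then passes for damage. Native mannan is our wild type, oxidized mannan our mutant, and calcium our indole. We could reject a usable carrier.

The biology doesn't carry over, so you need a fact about this lectin. The usual 5 mM calcium can understate its binding to carboxylated mannan, although calcium vastly outnumbers the carboxylates. At 30 mM and above, part of the lost signal returns, while native mannan's stays put.

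Unlike the lung cells, then, our polymers can share their conditions, provided that we use several. Titrate both at 5, 30 and 100 mM calcium, holding each level through capture, washing and detection. Divide the oxidized concentration by the native concentration giving the same unsaturated signal. Compare them at the lowest calcium level where that ratio plateaus, adding levels if needed, and report the whole series.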